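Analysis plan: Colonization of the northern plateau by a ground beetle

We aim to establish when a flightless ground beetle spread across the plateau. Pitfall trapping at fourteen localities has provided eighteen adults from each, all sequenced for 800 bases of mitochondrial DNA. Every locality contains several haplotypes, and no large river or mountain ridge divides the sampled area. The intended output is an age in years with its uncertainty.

Peak inspection will govern the dating. A single spatial expansion model can survive its fit test while following only the larger of two nonzero mismatch peaks, giving conflicting ages for localities with a common past.

We will therefore draw each locality's Arlequin fit over its observed distribution, then check whether peaks in the pooled data reappear locally. We will accept τ and its bootstrap interval only for one consistent, adequately fitted peak.

Two recurring peaks, or two clusters of τ, will rule out averaging and trigger simulations of single and successive expansions in SPLATCHE, modified if necessary. Initial settings, to be adapted to the beetle, are 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2. About 50 founders from the filled grid will seed an empty one. Times will follow the observed peaks, and sampling will match ours. We will compare our curves with each scenario's mean, 95% envelope and individual runs across 1,000 replicates.

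Supported peaks will be dated as mode × generation time/(2 × 800 × mutation rate per base per generation), across plausible rates. Because visual agreement cannot exclude old subdivision, paired dates will await haplotype mapping and nuclear confirmation.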